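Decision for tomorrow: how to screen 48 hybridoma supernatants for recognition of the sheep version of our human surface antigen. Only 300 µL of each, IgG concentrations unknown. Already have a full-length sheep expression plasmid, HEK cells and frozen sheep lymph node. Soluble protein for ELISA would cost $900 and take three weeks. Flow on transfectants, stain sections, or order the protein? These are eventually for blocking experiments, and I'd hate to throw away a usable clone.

Use flow on transfected HEK cells. It shows binding to the native surface protein, which is what a blocker needs, and you'll have an answer within about three days of transfection. Sections are harder to interpret and can lose epitopes on fixation, while soluble protein costs time and may miss conformational binders.

Transfect the sheep plasmid with a little GFP plasmid, about 10:1, and prepare GFP-only cells as the negative. If you can, run human transfectants or a human antigen-positive line too, since that distinguishes a weak supernatant from one that doesn't cross-react. Check whether HEK cells express your antigen themselves, and switch to CHO if they do. Harvest at 48 hours with EDTA to spare the epitopes.

Stain about 100,000 cells per well with 50 µL neat supernatant for 30 to 45 minutes on ice. Wash, then add a far-red secondary against the hybridoma species' IgG and a viability dye. One recognizing both heavy and light chains will miss fewer isotypes. Three cell populations use 150 µL, leaving half for repeats. Include medium-only and irrelevant antibody controls, plus a known sheep-reactive antibody if one exists. There's no need to normalize IgG first.

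Compare the GFP-bright cells between sheep and control transfections, and keep anything with a reproducible shift, however small. Brightness reflects concentration as well as affinity, so don't rank on it yet. A clone that is strong on human and negative on sheep may be species-specific, or may just bind the sheep protein too slowly on ice. Warming may not rescue any, but it's a cheap check: retest those on sheep and control cells for 30 minutes at your blocking assay's temperature, with 0.1% azide to limit internalization, then wash and add the secondary cold. Any that improve should be preincubated warm, before adding ligand, in your blocking experiments.

A clone weak on both species needs an IgG measurement and fresh supernatant. If everything is negative on sheep, verify expression with a tagged construct or cross-reactive polyclonal, because GFP only proves transfection.

Use the lymph node to confirm hits on endogenous antigen, and buy protein only if your eventual blocking assay needs it. Above all, freeze all 48 hybridomas now if you haven't, so no first-pass result can cost you a clone.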